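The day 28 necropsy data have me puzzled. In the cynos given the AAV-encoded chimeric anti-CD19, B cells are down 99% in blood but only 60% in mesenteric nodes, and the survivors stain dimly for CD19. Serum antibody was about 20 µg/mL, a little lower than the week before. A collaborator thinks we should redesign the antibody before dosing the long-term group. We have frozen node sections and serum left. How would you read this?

I wouldn't redesign yet. My best bet is that the antibody is reaching the nodes and coating B cells that aren't being killed efficiently. Depleting antibodies commonly clear blood much better than nodes, where effector cells are limiting, and day 28 may be short of the nadir. Dim CD19 probably means your antibody is blocking the staining clone or has driven CD19 off the surface. That also makes the counts suspect: if you gated on CD19, you may have overestimated depletion in both places.

Start with the sections. Count B cells using CD20 and PAX5 or CD79a, against untreated nodes, and stain adjacent sections for CD19 with an antibody to its cytoplasmic tail. Look for bound drug through its tag, if it has one, or with an anti-idiotype or a reagent recognizing its rodent variable regions, since endogenous IgG will swamp anti-IgG staining. Add Ki-67 and BCL6, because mesenteric nodes are rich in germinal centers, which resist depletion.

Coated cells with preserved total CD19 point to masking and limited killing. Reduced total CD19 suggests internalization or shaving. Uncoated cells with normal CD19 suggest inadequate exposure, although that would leave the dim flow staining unexplained. You can check masking directly by preincubating normal cyno blood with your antibody and running the same panel.

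Next, test the serum for anti-drug antibodies with a drug-tolerant assay, and confirm that it still binds CD19-positive cells. A level of 20 µg/mL should be ample if it is active, and one small dip could be assay noise, so rerun all time points on one plate. AAV expression is usually rising or level at four weeks, so a real fall needs following. However, a modest anti-drug response near peak expression can subside, and a chimera with rodent variable regions can keep depleting for months without immunosuppression.

If the drug is active and anti-drug antibodies are absent or low, proceed, with node biopsies around weeks 8 and 12. Durability is less certain with a target as abundant as CD19, or without miR-142 target sites in the cassette, so track drug, anti-drug antibodies and B cells together. Consider macaque frameworks or immunosuppression if rising anti-drug antibodies accompany collapsing drug levels and returning B cells. I would enhance the Fc if coated cells persist, and try CD20 if antigen loss dominates.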